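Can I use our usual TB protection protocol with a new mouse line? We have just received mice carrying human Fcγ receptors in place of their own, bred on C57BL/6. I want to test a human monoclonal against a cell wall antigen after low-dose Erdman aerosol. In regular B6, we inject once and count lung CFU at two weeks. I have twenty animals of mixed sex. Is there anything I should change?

Change the harvest to about three weeks. A shared background does not guarantee the same early infection course. Humanized mice can have fewer lung bacteria at two weeks with no antibody at all, and only reach B6 levels at around week four. A useful monoclonal could be hard to see against those controls.

Give 50 μg intraperitoneally one day before infection, then repeat it ten days after infection to cover the longer interval. You should finish ahead of the anti-human response, which usually takes four to five weeks. Save serum at the start and end to verify that.

Use two sex-balanced groups of ten, provided that meets 16 × (SD/difference)² per group, calculated in log10 CFU with the new line's variability. Keep lungs as the primary outcome, because spleens may still yield nothing at three weeks. Treat undetectable counts as left-censored.

The evidence for this timing comes from one laboratory. If you can get more animals, first put untreated mice of both strains through one aerosol run and harvest seven or eight of each at two, three and four weeks. Take the earliest time when humanized counts approach B6 counts and comfortably exceed the detection limit.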